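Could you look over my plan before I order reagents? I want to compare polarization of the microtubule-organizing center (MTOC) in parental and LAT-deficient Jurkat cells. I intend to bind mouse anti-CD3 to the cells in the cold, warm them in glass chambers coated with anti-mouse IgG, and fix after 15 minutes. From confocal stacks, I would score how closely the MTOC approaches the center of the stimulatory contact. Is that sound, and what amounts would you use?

Your anti-CD3 will be held against the chamber floor, which makes this a sound design. MTOC proximity becomes ambiguous when Jurkat cells are given antibody-coated beads, because they can engulf a bead and end up with it near the MTOC. A chamber floor cannot be taken inside, so you need no test for engulfment. I would proceed as follows.

1. Prepare the glass with anti-mouse IgG at 25 µg/ml, leaving it for one hour at 37°C, and rinse away unbound antibody. Prepare additional wells with a non-activating adhesive coating.
2. Keep 1 × 10^5 cells of each line on ice for 20 minutes with anti-CD3, clone UCHT1, at 1 µg/ml. Leave the antibody out for the non-activating wells.
3. Move the cells into the chambers and allow 15 minutes at 37°C. Keep the timing identical for the two lines.
4. Fix for 20 minutes in warm 4% paraformaldehyde. Permeabilize, stain the MTOC, and include a stain that shows the cell outline. A rabbit pericentrin antibody is convenient because your sample already contains mouse antibody.
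5. Choose fields at random and collect stacks covering the full height of the cells. Score all cells in those fields, with a minimum of 70 for each condition.
6. Inspect the xz and yz views. Record a cell as polarized only when the MTOC is both central and at the coated surface.
7. If you want a numerical threshold for being at the surface, derive it from the non-activating wells.

The two lines may spread differently, and a flatter cell leaves less room between its MTOC and the glass. It is therefore worth also giving MTOC height as a fraction of cell height, which you can obtain from the same stacks.

Order the reagents and run the comparison as you have planned it.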